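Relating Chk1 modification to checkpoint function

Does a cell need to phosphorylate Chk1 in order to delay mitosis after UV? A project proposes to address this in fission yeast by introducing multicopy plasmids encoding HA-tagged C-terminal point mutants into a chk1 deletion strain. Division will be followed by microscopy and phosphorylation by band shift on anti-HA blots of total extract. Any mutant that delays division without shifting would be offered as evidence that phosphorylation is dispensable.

The proposed conclusion rests entirely on an absent shift in a mutant expressed from many copies. Under just these conditions, Chk1-D469G is phosphorylated on serine 345 while appearing unshifted, even on a blot where wild type shifts. An allele that seems to work without phosphorylation might therefore be working with phosphorylation that the blot overlooks.

Before relating the two measurements, retest every nonshifting allele that retains S345.

1. Collect untreated cells and cells given 100 J/m² UV for the mutant, wild type and the nonphosphorylatable S345A control. Extract them in the presence of phosphatase inhibitors.

2. Combine 10 mg of protein, far more than a gel lane holds, with 100 µL of F7 anti-HA antibody in 500 µL. Rotate for one hour at 4°C.

3. Capture the complexes on 50 µL of protein A beads for a further hour at 4°C, and wash three times in lysis buffer.

4. Elute by boiling for five minutes in 120 µL of 2× Laemmli buffer. Apply 55 µL to each of two 8% gels.

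5. Detect phospho-S345 with SN252-1 on one membrane and HA with Y11 on the other, diluting each 1:1000. Repeat the assay if little Chk1 is recovered or a control fails.

A damage-induced band that recurs and is missing from S345A establishes phosphorylation. Even a very weak one disqualifies the allele as evidence that the modification is dispensable.

An empty lane, given comparable recovery and a robust wild-type signal, supports a narrower statement than the project proposes, because the assay cannot exclude trace phosphorylation or other sites. Remove the positive alleles from the argument, and describe any remaining ones that arrest as delaying mitosis with "no detectable S345 phosphorylation."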